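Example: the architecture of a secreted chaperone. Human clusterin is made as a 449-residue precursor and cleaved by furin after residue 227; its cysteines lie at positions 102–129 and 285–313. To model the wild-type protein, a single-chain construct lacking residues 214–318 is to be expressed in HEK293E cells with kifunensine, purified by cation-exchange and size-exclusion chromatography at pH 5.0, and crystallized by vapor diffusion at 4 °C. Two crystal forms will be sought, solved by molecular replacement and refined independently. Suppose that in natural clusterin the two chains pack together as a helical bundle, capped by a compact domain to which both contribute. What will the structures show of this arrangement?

Check the deletion against your cysteine positions. Removing a short, flexible stretch around the furin site would probably leave the fold intact, but 214–318 spans 105 residues. It takes the last 14 residues of the first chain and the first 91 of the second, including the entire cysteine cluster at 285–313.

Those cysteines pair with the ones at 102–129 to form the five interchain disulfides. Your construct therefore loses every such bond and leaves five cysteines without their partners. It also loses a substantial stretch of the second chain that would be expected to contribute to the bundle and its cap. Misfolding, retention in the endoplasmic reticulum or disulfide-linked aggregation is likely, and neither kifunensine nor purification at pH 5.0 can compensate. Agreement between two crystal forms would not help, since both would contain the same truncated protein.

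You will most likely get no usable crystals, and any structure you do obtain would show a partial or rearranged fold without the native two-chain architecture. Check whether 214–318 is a typo for 214–238. A short deletion like that removes the furin site while keeping all ten cysteines. Use it, and confirm disulfide pairing and chaperone activity against wild type before crystallizing.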